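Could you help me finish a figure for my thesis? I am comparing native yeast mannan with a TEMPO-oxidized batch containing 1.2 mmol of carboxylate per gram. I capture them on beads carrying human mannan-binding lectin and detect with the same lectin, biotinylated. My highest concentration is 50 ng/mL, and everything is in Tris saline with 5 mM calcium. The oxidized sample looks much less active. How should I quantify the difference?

Vary the calcium before you settle on a number. Your buffer can make oxidized mannan look worse relative to native mannan than it does at 30 mM or more. You have at most 0.06 µM carboxylate, so you aren't running out of calcium, but the effect can occur anyway.

Set up three complete assays, at 5, 30 and 100 mM CaCl₂, with matching washes and detection solutions. Put both polymers in each, diluting far enough that neither saturates. Add blanks for every buffer, and check that excess EDTA removes binding.

For your figure, plot R against calcium, where R is the oxidized concentration divided by the native concentration producing the same blank-corrected signal. A decline in R with no native shift shows a buffer-dependent deficit. Quote R at the first level of the plateau, testing more levels if it is still falling. Expect a real gap to survive.

Nobody can yet say for certain why calcium helps. If 5 mM calcium with 75 mM extra NaCl works as well as 30 mM calcium, charge screening is likely.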